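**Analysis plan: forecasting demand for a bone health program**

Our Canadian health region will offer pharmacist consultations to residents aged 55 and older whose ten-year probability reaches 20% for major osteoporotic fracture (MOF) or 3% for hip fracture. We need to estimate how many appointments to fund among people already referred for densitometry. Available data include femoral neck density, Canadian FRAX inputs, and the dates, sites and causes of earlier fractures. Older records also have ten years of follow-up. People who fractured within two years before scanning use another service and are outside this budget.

**Rationale.** The site and number of a person's fractures continue to predict new fractures more than two years later, beyond what bone density shows. FRAX records only whether a fracture occurred. A budget built on its raw output would therefore fund too few places for residents with clinical vertebral or multiple fractures.

**Data preparation.** We will count each resident's distinct low-trauma fractures with a clinical diagnosis, ignoring the skull, neck, hands, ankles and feet. Clinical vertebral fractures will receive their own indicator. Canadian FRAX will be run with femoral neck density, and any qualifying fracture will be entered as "yes".

**Primary estimate.** Each resident will receive only the first applicable pair of multipliers.

| Qualifying history | MOF | Hip |
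|---|---|---|
| At least two fractures, at any eligible sites | 1.3 | 1.7 |
| A single clinical vertebral fracture | 1.3 | 1.0 |
| Any other history, including a single hip fracture | 1.0 | 1.0 |

Demand will be the number reaching either threshold after multiplication. Thus, a resident with two old forearm fractures and scores of 14% and 2.1% will be assessed at 18.2% and 3.6%, and will qualify on hip risk.

**Verification.** Using the older records, we will divide observed ten-year cumulative incidence by mean predicted probability in each history group, treating death as a competing risk. Should local multipliers be needed, we will estimate these ratios in a random two-thirds of records and adopt those with confidence intervals excluding one. The held-out third must then give adjusted ratios close to one.

**Uncertainty.** Support for the multipliers is limited to internal validation, with few men represented. The hip value is loosely estimated, and both values may be generous for exactly two fractures. We will therefore also cost the program using unadjusted scores. Symptomless vertebral fractures detected only by imaging will not trigger a multiplier.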